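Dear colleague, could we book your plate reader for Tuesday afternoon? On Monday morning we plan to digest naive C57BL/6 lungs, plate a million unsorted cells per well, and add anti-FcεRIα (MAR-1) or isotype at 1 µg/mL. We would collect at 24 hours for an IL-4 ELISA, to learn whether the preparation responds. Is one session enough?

A day's wait after a trigger makes me ask whether the answer could vanish before you look. That takes a short-lived signal. Leukemia inhibitory factor can be one in these cultures, which is why it calls for collection at 3 hours, when background is also lower. But you are measuring only IL-4, which remains elevated at 24 hours after MAR-1.

Your antibody is suitable too. MAR-1 works without priming, whereas anti-CD200R3 (Ba13) at 1 µg/mL can leave lung digests silent. Nobody knows why, and experience varies among labs, but your planned isotype comparison checks the response in your hands. Collect on Tuesday morning and book the single session.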